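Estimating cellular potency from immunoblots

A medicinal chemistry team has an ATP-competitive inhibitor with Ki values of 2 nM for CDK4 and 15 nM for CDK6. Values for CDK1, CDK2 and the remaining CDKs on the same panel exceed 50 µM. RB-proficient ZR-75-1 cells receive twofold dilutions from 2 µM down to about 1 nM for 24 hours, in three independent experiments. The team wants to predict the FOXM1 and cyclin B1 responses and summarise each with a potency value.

Proliferation proteins can partially recover at high doses when an inhibitor reaches CDK1 or CDK2, because cells held in G2/M retain proteins that cells held in G1 lose. Here the constants for those kinases are more than 25 times the highest dose. Competition with ATP widens the gap, since IC50 = Ki × (1 + [ATP]/Km). The appropriate prediction is therefore a decline to a plateau, and the standard analysis applies.

First, image the blots within the detector's linear range. Saturated vehicle bands would make suppression appear smaller than it is.

Second, subtract local background and divide each band by the total protein signal in its lane. Express the result as a percentage of the vehicle control on the same membrane, so that experiments can be compared.

Third, plot these percentages against concentration on a logarithmic axis. Expect little change at the lowest doses, a fall as cells collect in G1, and a floor once the response is complete. The floor may lie above zero, because some protein can remain after one day.

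Fourth, fit each protein separately to y = bottom + (top − bottom)/(1 + (c/EC50)^h), where c is concentration and h describes steepness. Include all doses. The highest ones are especially useful because they define the floor, on which the midpoint depends.

Fifth, check that the residuals scatter evenly and that the data cover both plateaus. If a plateau is missing, state that the estimate is poorly constrained.

Finally, fit the three experiments individually and report the geometric mean EC50, its spread and the maximum suppression. Give the cell line and exposure time as well. An EC50 well above the biochemical Ki is unsurprising, since cellular ATP competes with the compound and serum may bind some of it.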